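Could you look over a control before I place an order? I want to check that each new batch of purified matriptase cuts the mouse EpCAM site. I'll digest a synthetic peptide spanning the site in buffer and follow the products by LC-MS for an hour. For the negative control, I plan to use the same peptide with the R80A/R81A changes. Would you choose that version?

Yes, use the double-alanine peptide. That design causes trouble when EpCAM has to work in an animal: homozygous mice resemble knockouts even though the protein looks normal, which is why R80Q or R80L is preferred for a knock-in. Your synthetic peptide needs no EpCAM function, and replacing both arginines usefully stops the enzyme from moving to the neighboring one. Place the order, digest both peptides at matching concentrations, and judge each batch by the products formed from the wild-type peptide.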